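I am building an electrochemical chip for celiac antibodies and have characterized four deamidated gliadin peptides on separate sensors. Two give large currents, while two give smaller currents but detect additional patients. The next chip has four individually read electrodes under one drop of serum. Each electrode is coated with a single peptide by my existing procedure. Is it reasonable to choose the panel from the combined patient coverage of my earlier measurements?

It is, so use all four. Coverage becomes unreliable when peptides are intermingled in a single coating, because modest signals can fade, probably as antibodies lose the chance to bridge two identical molecules. Your electrodes each retain a pure coating, and a common drop of serum does nothing to change that spacing. Set electrode thresholds from negative sera to meet your overall specificity, then accept a positive on any electrode. Combined formats have behaved differently in different hands, so verify the finished chip against the original sensors with the same samples.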